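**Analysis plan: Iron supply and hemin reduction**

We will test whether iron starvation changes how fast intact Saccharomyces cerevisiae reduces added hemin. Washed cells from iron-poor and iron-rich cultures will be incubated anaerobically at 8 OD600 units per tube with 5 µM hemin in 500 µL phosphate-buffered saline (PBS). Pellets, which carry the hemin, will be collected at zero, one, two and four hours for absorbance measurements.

**Sample preparation.** Valid rates depend chiefly on limiting the pyridine that contacts cells. Direct extraction at 40% causes a rising ferrous signal that cannot reliably be subtracted. Lysis is the suspected cause.

Pellets will instead receive 600 µL of 10% pyridine in 0.2 M NaOH for 1–2 minutes, followed by immediate centrifugation. To reach 20%, we will supplement 500 µL of cell-free extract with 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH. Oxygen and ferricyanide will be excluded throughout.

**Outcome.** A sealed 900 µL portion will be scanned four times within 15 minutes, then again after receiving 10 µL of 0.5 M dithionite in 0.5 M NaOH. The corrected A557 ratio, before over after, times 100 gives percent reduced. We will compare slopes with freely fitted intercepts, since up to about a fifth may appear reduced initially.

**Quality control.** The pyridine choice has little validation, so we will verify scan stability under both growth conditions. Activity should scale with cell number, and hemin alone should lack a ferrous peak. Steady scans cannot exclude rapid reduction during extraction.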